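Something can be scarce because it leaves quickly, however fast it is made. Biochemists meet this when hunting for the natural molecule that relays a drug's effect. They favour molecules that pile up in treated cells, yet the active one can decline there, possibly because it is shipped out into so much culture fluid that it escapes notice.

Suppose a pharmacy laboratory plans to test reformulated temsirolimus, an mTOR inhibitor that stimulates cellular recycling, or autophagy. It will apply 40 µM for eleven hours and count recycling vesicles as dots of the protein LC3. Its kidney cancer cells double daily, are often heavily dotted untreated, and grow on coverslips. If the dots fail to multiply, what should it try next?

These vesicles also have somewhere to go, since the cell's lysosomes digest them. They cannot be recovered from the fluid as an exported molecule might be, so their disposal must be interrupted. Otherwise, an effective formulation could be abandoned for emptying the cells too well.

In cells already recycling rapidly, an active mTOR inhibitor can reduce the dots, and the LC3-II band on a blot, within hours. The next experiment should therefore use trusted drug, in three independent runs, to learn which direction means success and by how much. Then test the new formulation and its vehicle, each with and without 40 µM chloroquine, which disables lysosomes. A decrease supports activity if it matches the reference, the mTOR signal phospho-S6 vanishes with drug alone, and chloroquine preserves the dots.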